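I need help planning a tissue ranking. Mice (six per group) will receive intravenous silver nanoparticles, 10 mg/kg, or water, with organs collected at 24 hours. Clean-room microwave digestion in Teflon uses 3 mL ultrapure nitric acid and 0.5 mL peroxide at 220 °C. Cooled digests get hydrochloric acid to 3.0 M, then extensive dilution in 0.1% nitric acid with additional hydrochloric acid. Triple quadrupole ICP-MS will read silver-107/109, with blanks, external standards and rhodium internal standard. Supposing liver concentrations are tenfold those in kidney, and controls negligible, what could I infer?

I first ask whether silver could be lost unequally, since tissue chloride can precipitate it from nitric digests and a richer liver digest could lose more. Here, 3.0 M hydrochloric acid converts silver chloride into soluble chloro complexes, and the later dilution lowers the silver concentration while supplying more chloride. That should keep it dissolved. Closed Teflon vessels limit losses, and negligible controls would argue against meaningful contamination.

Next I consider what differs between digests and external standards. Residual salts, carbon and acid can alter sensitivity, and rhodium will not track silver perfectly. However, thorough digestion and extensive dilution should leave errors of roughly 10 to 20% at worst, with standards prepared in the same acid mixture. Erasing the difference would take a tenfold bias between organs. Agreement between the isotopes and recovery of a spike would confirm the calibration.

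I would infer that liver really holds about ten times more total silver per gram than kidney at 24 hours, derived from the injection and consistent with uptake by liver macrophages. Its share of the dose would be greater still, because it is the heavier organ. Digestion destroys chemical form, so this ranking would not distinguish intact particles from dissolved or transformed silver.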